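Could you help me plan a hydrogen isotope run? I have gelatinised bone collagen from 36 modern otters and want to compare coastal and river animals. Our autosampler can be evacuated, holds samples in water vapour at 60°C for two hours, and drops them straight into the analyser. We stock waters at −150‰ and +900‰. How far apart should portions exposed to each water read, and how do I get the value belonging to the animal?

Plan on a separation of about 60–65‰. With your online arrangement, only about 6% of collagen hydrogen exchanges, roughly 5–10%, and your waters differ by 1050‰.

The familiar 17–25% would predict about 180–260‰ and make a good run look faulty. Those fractions come mostly from offline equilibration, where re-adsorbed moisture may inflate them. Even halving them for gentle heating overshoots the typical result.

1. Weigh two 0.3–0.4 mg aliquots per otter into silver capsules. Include open keratin standards, caffeine and sealed reference waters.
2. Flush at 200 mL/min for at least 20 minutes, evacuate, and give each batch one water for two hours at 60°C.
3. Remove the vapour and analyse over chromium at 1100°C without admitting air.
4. Calculate each exchangeable fraction as f = aliquot difference / (1050α), stating your fractionation factor α, such as 1.08.
5. Report (δtotal − fδex) / (1 − f), where δex = α(δwater + 1000) − 1000.

Results from different laboratories are mixed, so check the 6% expectation on a few otters before committing the rest.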